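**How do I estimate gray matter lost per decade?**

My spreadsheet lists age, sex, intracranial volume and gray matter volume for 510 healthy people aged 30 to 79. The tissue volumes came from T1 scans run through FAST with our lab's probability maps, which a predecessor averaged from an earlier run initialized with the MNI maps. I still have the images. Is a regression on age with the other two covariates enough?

Those volumes arise when FAST divides ambiguous voxels among tissues, influenced by its priors. Yours descend from MNI-initialized segmentations, which can undercount gray matter, and averaging hands some of that error down. You cannot assume it is constant across ages, so it could alter your slope.

Regenerate the volumes first. Segment the bias-corrected, extracted brains without priors, checking that lesions aren't counted as gray. Build a template per decade by matching gray matter intensities, averaging after rigid MNI alignment, and iterating nonlinear registration and averaging until it settles. Warp the new partial volume maps there and average per tissue. Register these priors to each person and rerun FAST with `-A`, `-a` and, crucially, `-P`, which keeps them active past initialization.

Then fit your regression and multiply the yearly coefficient by ten, remembering that it describes cross-sectional differences. Refit with the prior-free volumes to see how much the priors matter. Only held-out manual labels can establish accuracy, so get some, particularly for your oldest participants, where this approach is least verified.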